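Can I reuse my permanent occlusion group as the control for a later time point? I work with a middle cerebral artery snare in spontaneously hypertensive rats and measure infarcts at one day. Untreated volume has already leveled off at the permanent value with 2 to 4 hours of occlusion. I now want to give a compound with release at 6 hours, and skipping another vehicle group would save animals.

You need vehicle rats released at 6 hours, as well as the permanent group. Your curve flattened because the chance of rescue ran out. It can climb again when reperfusion itself becomes damaging, and in your preparation a reasonable expectation at 6 hours is 150 percent of the permanent volume.

Imagine that your compound brings that down to 120 percent. It would have cut the lesion by a fifth, but your proposed comparison would label it harmful.

The evidence is slim and other labs do not consistently see this rise, so start with a small pilot of permanent occlusion against late release. Use its standard deviation to set group size at about 16 × (SD / target difference)² + 1, plus exclusions, for 80 percent power at two-sided 5 percent significance. See the artery refill in each released rat, keep anesthesia and food alike, and measure edema-corrected volumes at one fixed time from occlusion onset. Test the compound against the released vehicle rats. Claims about lasting tissue loss would need a later endpoint.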